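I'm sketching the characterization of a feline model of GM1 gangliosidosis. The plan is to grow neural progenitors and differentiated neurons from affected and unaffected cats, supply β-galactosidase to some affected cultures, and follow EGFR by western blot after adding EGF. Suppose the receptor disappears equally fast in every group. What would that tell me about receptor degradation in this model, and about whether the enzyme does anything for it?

The customary reading would be that degradation is intact and the enzyme adds nothing, but that lets one receptor speak for all the others. In 2D human iPSC-derived MPS VII neurons homozygous for L176F, EGFR falls normally with or without enzyme. The coxsackievirus and adenovirus receptor (CAR) doesn't fall after stimulation, although healthy neurons lose more than half of it, and β-glucuronidase restores that loss. Mine is another species and another disease, so I should treat this as a risk and check it.

First, I need unaffected, affected and enzyme-treated neurons. Progenitors can't substitute, since those from that same MPS VII patient lose both receptors normally.

Next, I'll confirm that my antibodies recognize the cat proteins and give each group wells with and without ligand. I'll use EGF for EGFR and canine adenovirus type 2 fiber knob for CAR. The two assays differ in receptor, ligand and entry route, so I'll keep this pairing before trying other reporters.

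For starting conditions, I'll borrow ones that work in human neural progenitors: 200 ng/mL ligand for 15 minutes at 4°C, then fresh medium at 37°C. I'll immunoblot EGFR at 0, 0.5, 4 and 24 hours and CAR at 0, 0.5 and 2 hours. Unaffected neurons must show clear loss, and I'll adjust the timing if they don't.

If only CAR persists in affected neurons, I'll call it a selective failure of ligand-induced receptor loss and see whether enzyme restores it. Before attributing it to lysosomes, I'll use surface labeling and a lysosomal inhibitor control to separate uptake from digestion. If both receptors fall normally, my conclusion will cover those two alone.

Matching EGFR curves would therefore mean only that EGFR loss is normal. I'm adding CAR before I judge either the model or the enzyme.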